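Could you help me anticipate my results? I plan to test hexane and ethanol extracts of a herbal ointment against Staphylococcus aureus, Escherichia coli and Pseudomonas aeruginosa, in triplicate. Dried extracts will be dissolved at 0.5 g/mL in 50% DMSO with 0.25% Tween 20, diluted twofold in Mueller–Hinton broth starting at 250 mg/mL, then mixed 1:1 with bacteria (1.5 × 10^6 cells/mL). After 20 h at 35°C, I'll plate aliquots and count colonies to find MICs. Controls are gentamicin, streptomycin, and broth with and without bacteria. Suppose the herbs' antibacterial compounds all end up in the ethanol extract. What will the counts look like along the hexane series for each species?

With the herbal actives elsewhere, my first expectation is full growth throughout the hexane series, but I need to follow what else enters those wells. The 500 mg/mL stock contains 50% DMSO. Diluting it to 250 mg/mL gives 25%, and adding bacteria leaves 125 mg/mL extract in 12.5% DMSO. The next wells contain 6.25%, 3.1% and 1.6%. DMSO substantially inhibits growth at roughly 10%, with P. aeruginosa and E. coli generally more sensitive than S. aureus. That is enough to matter, and none of the controls would reveal it.

Tween 20 peaks at about 0.06%, which I doubt will inhibit much alone. Hexane will also collect the ointment's oils or waxes, which will disperse poorly at this concentration. Droplets could trap cells and make the top counts erratic, but that is unlikely to match the several-log difference caused by arrested growth.

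So I expect a dip at the concentrated end even with an inactive extract. At 125 mg/mL, my rough estimate is that P. aeruginosa will sit near or below the starting 7.5 × 10^5 CFU/mL, E. coli will be strongly suppressed, possibly to around that level, and S. aureus will show a smaller reduction. Complete sterility is less likely. At 62.5 mg/mL, I expect substantial growth, with any remaining shortfall clearest in P. aeruginosa. From about 31 mg/mL downward, all three should approach the growth control, roughly 10^8 to 10^9 CFU/mL. You could therefore record a false MIC of 125 mg/mL, especially for the Gram-negatives. I would run an identical dilution series of DMSO and Tween without extract for each species, and credit either extract only with inhibition beyond that.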